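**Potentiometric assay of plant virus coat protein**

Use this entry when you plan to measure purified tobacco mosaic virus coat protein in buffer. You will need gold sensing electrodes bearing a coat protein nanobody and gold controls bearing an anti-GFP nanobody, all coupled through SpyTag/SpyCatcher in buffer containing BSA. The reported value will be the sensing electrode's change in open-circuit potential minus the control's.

Condition every electrode in lysozyme before use.

1. Rinse with coupling buffer, then 1× PBS, to clear uncoupled nanobody.
2. Soak controls overnight at 4 °C in 10 nM lysozyme in 1× PBS. This suppresses the potential rise that nontarget proteins cause despite BSA, which subtraction can turn into apparent binding.
3. Soak sensing electrodes identically to keep the pair matched. They will still detect their target.
4. Challenge both types with an unrelated protein, because protein-free blanks cannot expose this error.
5. View each trace before subtracting, so you know which electrode moved.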